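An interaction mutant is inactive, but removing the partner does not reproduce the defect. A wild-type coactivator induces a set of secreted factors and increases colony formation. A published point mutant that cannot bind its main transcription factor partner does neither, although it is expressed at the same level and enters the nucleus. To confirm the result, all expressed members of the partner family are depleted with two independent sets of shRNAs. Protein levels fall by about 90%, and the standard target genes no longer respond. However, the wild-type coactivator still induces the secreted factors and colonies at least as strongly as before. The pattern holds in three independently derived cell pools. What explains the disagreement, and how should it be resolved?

Most likely, the mutation disrupts more than one interaction, and a second partner using the same surface drives the secreted factors and colonies. Normal expression and nuclear entry do not establish that a mutant is selective, so give the depletion more weight. For example, the TEAD-binding mutant YAP S94A can also weaken association with serum response factor (SRF), which appears to drive YAP-induced IL6 and sphere formation in basal-type mammary cells. Other systems may use other partners.

Alternatively, the remaining 10% of the partner may suffice at these genes even though standard targets fail. Undiminished induction makes this less likely, but shRNA cannot exclude it. A third possibility is that the partner represses these genes until the coactivator binds, so depletion mimics activation. Raised baseline expression in depleted cells without added coactivator would reveal this, so check unnormalized values first.

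The decisive test is to remove the family completely by CRISPR, or with a degron if loss is lethal, and compare vector, wild type and mutant. Loss of induction, restored by re-expressing the partner, means that residual protein was sufficient. Persistent induction by wild type alone points to another interaction. ChIP-qPCR for partner retained at the responsive genes offers a quicker, less conclusive check.

Meanwhile, test two other interface mutants, since one that loses partner binding but retains activity would separate the functions. Compare wild-type and mutant interactomes by proximity labeling or immunoprecipitation with mass spectrometry, then deplete candidates that the mutant loses, starting with those whose targets are enriched among early induced genes. Until then, describe the phenotype as requiring that residue, with partner dependence unproven.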